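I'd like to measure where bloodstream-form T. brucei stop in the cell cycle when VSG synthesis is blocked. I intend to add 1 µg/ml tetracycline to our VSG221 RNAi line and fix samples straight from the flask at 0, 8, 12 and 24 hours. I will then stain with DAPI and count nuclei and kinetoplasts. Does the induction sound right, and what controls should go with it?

Induce with 1 µg/ml tetracycline as planned, and keep it in the flask until you take each sample. You need a complete, dependable knockdown, and the routine dose provides one.

The size of the dose deserves attention when living cells are washed and followed to see whether they recover. Tetracycline at 1 µg/ml is hundreds of times what a sensitive VSG line needs, and any left after washing might prolong RNAi enough to make a temporary arrest seem final. In that setting, titrating doxycycline around 300 pg/ml is a sensible approach. Your cells go directly from induction into fixative, so nothing you measure depends on switching RNAi off.

1. Split a healthy, mid-log culture into induced and uninduced flasks. Start at a density that will keep the control in exponential growth for 24 hours.
2. Add tetracycline to one flask and the same volume of solvent to the other.
3. Count both cultures at each sampling time, to confirm that the induced cells stop multiplying while the controls continue.
4. Set aside cells for RNA at an early time point and verify that VSG221 mRNA has fallen.
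5. Fix every sample in the same way, using the same formaldehyde concentration and fixation time. Handle the cells gently, settle them onto slides and stain with DAPI.
6. Code the slides and score a few hundred cells on each as having one kinetoplast and one nucleus, two kinetoplasts and one nucleus, two of each, or another arrangement. Use phase contrast to record cleavage furrows and to separate touching cells from dividing ones.
7. Repeat with three independent inductions, comparing each time point with its matched control.

There is no need to spend time on a dose series for these slides. Go ahead with 1 µg/ml tetracycline and your four fixation times.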